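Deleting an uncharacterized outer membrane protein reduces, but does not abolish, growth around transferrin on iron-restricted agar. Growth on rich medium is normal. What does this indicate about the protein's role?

It suggests that the protein contributes to efficient use of transferrin iron but is not essential for it under these conditions. It does not yet show that the protein is a transferrin receptor.

An accessory role would fit well. In Neisseria, for example, losing the surface lipoprotein TbpB reduces uptake, whereas losing the transporter TbpA abolishes it. Alternatively, a second pathway may partly compensate, or the effect may be indirect, through altered outer membrane integrity or generally poorer growth when iron is scarce. Normal growth on rich medium argues against a broad fitness defect but excludes neither indirect explanation.

I would first complement the deletion to rule out polarity or a secondary mutation. Then compare parent and mutant on dilution series of transferrin and unrelated iron sources, such as ferric citrate or haem, using matched inocula. A defect confined to transferrin supports a specific role, while a defect on everything points to shared iron transport or the envelope. Include a known receptor-null mutant if available, because if that also grows, your residual growth may reflect free iron or iron released from transferrin, even with a clean background. Score your deletion at several chelator concentrations where that control fails and the parent grows well, since too little chelator can make an essential gene look dispensable, and a high level can make an accessory one look essential.

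If the defect is specific, measure whole-cell binding of labelled transferrin and check levels of any known receptor. Reduced binding with normal receptor levels suggests a role in capture, while normal binding points to a later step.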